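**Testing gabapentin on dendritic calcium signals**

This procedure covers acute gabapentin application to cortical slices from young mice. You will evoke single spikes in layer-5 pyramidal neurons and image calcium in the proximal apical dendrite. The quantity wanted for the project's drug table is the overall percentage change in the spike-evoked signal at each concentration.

Use an ordinary before-and-after comparison with vehicle controls.

1. Confirm the question. Assigning channel shares requires checking the local spike, because some blockers reshape it in these dendrites and labs' findings differ. This table asks for the overall effect, which includes any reshaping.
2. Keep the site and stimulus fixed, so that the signals are comparable.
3. Interleave time-matched vehicle recordings, because signals can drift.
4. Calculate 100 × (after − before)/before, subtract the mean vehicle change, and enter the result as gabapentin's net effect.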